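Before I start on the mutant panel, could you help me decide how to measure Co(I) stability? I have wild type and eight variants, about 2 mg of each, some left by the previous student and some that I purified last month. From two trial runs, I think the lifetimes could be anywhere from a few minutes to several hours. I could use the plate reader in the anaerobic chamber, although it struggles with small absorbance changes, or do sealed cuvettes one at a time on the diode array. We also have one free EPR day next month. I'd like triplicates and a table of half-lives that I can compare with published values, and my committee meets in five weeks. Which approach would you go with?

I'd use the plate reader for the panel and check it against the diode array. Running 27 decays singly could eat your five weeks, and the Co(I) band near 390 nm is strong: 100 µL of 30 µM cofactor-loaded protein in a half-area plate should give a change of roughly 0.3.

Exchange all nine proteins thoroughly into one buffer, such as 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Tris can speed Co(I) decay in the B12 protein CarH and may do so in yours, so leftover storage buffer could skew the panel.

Spend the first week running wild type on both instruments, matching the pH, temperature and reduction method of your comparison paper. Run it in that paper's buffer too, since half-lives are only comparable in the same buffer. Remove excess reductant or stop illumination before timing, since continued reduction inflates lifetimes. If the plate data are noisy or disagree, switch to cuvettes and overlap the slow runs, scanning each periodically.

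Otherwise, run three independently reduced plates on separate days, each with wild type and buffer blanks. Seal them, log chamber oxygen, and read every 30 seconds initially, then every few minutes, for at least three half-lives. Fit an exponential with a free endpoint, and move anything with a half-life under five minutes to the diode array.

Check cofactor loading and aggregation first, and compare old and new preparations of one protein if possible, so storage damage doesn't masquerade as a mutation effect. Report half-lives both absolutely and relative to wild type, as ratios compare better between labs, and state the buffer, pH and temperature.

Co(I) is EPR silent, so save that day for confirming the Co(II) product in wild type and two interesting variants.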